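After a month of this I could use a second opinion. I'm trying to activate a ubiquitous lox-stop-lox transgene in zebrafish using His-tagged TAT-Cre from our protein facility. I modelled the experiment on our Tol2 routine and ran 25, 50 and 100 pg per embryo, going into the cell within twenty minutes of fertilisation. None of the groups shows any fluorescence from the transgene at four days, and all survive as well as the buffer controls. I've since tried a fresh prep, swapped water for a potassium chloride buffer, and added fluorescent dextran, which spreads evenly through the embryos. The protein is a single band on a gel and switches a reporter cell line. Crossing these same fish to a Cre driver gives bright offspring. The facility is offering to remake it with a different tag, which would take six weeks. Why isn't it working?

Your doses are very likely too low. TAT-Cre needs about 1 ng per embryo, ten times your highest dose, and at 100 pg or less you should expect no visible switching. Those doses suit Tol2 mRNA, probably because it is translated many times over, whereas injected protein is all the Cre the embryo will ever get. Normal survival suggests you have room to go higher. I wouldn't order the new tag yet, since the protein works in cells and the cross shows the transgene is sound.

Potency varies between preps, so try 0.5, 1, 2 and 5 ng per embryo, which means 1 nl of 0.5, 1, 2 and 5 mg/ml, going as high as your stock allows. Expect mostly mosaics at 0.5 ng and mostly full switching from about 1 ng. Losses are heavy by 10 ng and may start lower. Include a matched buffer control, since glycerol and salt may become toxic before Cre does.

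The next suspect is loss during dilution or in the needle. TAT-Cre can aggregate in low salt and stick to glass and plastic, and dextran only shows that the liquid went in. Dilute at the last minute in low-binding tubes. Water is usually enough, but if higher doses fail, keep about 300 mM salt and add 0.1 mg/ml BSA. Spin the mix, expel some through a needle, and compare it with the starting mix on a gel to see whether you're losing protein.

The tag is an unlikely culprit, since TAT-Cre works when injected into the cell. Commercial Cre would test your prep in days.

You can separate these in one morning's injections. Split a clutch between the higher doses, commercial Cre at 1 to 2 ng and 25 to 50 pg of Cre mRNA. At 24 hours, PCR individual embryos for the transgene and across the stop cassette, using your driver cross offspring as the positive control, and score the rest for fluorescence at four days. If higher doses work, use the one that gives the most healthy, evenly fluorescent larvae. Excision without visible fluorescence suggests too few cells switched, so go higher. If only commercial Cre and mRNA work, the problem lies with your protein or its handling.

If the protein still fails, I'd fall back on mRNA, which is routine for this and saves you six weeks, though full switching may take nearer 300 pg. If your Cre driver is ubiquitous, using it as the mother is simpler still, since she loads the eggs with Cre.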